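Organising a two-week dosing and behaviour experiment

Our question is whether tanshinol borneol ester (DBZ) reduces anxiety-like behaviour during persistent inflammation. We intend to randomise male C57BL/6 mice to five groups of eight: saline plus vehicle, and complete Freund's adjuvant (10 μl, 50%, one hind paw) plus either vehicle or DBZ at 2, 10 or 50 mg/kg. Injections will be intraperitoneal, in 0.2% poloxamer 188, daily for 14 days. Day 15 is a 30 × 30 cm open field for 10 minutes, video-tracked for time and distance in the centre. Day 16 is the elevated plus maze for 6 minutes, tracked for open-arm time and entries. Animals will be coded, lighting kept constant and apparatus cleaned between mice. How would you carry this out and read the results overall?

My first thought is that both tests depend on walking, so a sore paw or a sedating drug could masquerade as a change in anxiety. To explain a selective loss of centre and open-arm exploration, though, movement would need to change substantially. This is a small adjuvant dose in one paw, tested two weeks later, when I would expect lingering hypersensitivity with largely normal walking. Sedation or stimulation also seems unlikely to dominate about a day or more after the last injection. The same videos give total distance and closed-arm entries, so I can check this without adding animals.

I also wonder whether DBZ could help by easing the inflammation or pain. It could, but that would still be reduced anxiety-like behaviour during inflammation. It would only prevent me from claiming a direct action on anxiety circuits.

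I would run the plan as written, injecting at a consistent time, habituating mice to the room and balancing testing order across groups. I would first confirm that adjuvant plus vehicle lowers centre and open-arm time relative to saline plus vehicle, then compare each dose with adjuvant plus vehicle. I would also express centre distance and open-arm entries as proportions of their totals. Recovery towards saline values in both tests, especially if graded with dose and with overall movement similar, would support an anxiolytic-like effect of DBZ in this model. Improvement in only one test would be weaker evidence, and without an adjuvant-induced deficit there would be no reversal to assess.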